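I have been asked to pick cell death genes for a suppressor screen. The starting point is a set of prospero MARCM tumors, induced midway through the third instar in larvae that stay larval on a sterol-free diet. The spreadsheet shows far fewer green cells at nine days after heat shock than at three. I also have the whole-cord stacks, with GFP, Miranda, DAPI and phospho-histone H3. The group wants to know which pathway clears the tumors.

Before ordering flies, I need to know whether anything was cleared. Tumors induced this late drift toward quiescence within about a week in arrested larvae, and many of their neuroblasts stop showing GFP although Miranda persists. A screen built on that spreadsheet could simply recover genes that keep a reporter on.

I will rescore both ages from Miranda alone, counting every cell in each connected mass of extra neuroblasts, including those with nuclear staining. Uninduced cords matched for age and food will show me which lone neuroblasts to omit. I will also tally masses per cord, since some may be entirely dark. Only then will I overlay GFP and work out the share of cells labelled.

Equating a mass with a clone is still an inference, so I want none in uninduced animals and matching GFP and Miranda counts in the young samples.

If Miranda numbers hold while the labelled share drops, the data give me no clearance to suppress. If they fall too, I will test for both death and differentiation before choosing genes.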